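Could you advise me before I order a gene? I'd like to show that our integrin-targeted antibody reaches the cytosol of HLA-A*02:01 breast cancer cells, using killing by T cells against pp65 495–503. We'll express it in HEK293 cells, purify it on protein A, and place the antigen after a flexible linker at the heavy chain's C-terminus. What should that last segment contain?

Your claim will be about the cell's interior, while your evidence comes from its surface. Unless the design excludes contributions from material that never got in, those contributions become false evidence of entry. Vesicle preparations have a comparable weakness: viruses collected with the vesicles add RNA that seems to have been packaged within them.

For you, the misleading material would be intact antibody with its epitope lodged in surface MHC-I. T cells would kill those targets, and you would claim escape that might never have happened. This is a known behaviour of fusions that stop on the epitope's final anchor residue, even when the linker cannot be cleaved.

Order pp65 480–516, therefore, and avoid ending at 503. The 15 upstream residues are there because the bare epitope on a glycine-serine linker isn't presented. The 13 downstream residues stop external loading and oblige the proteasome to make a cut. Fewer than seven won't support presentation, and 13–16 give the strongest killing.

Test at 0.2–1 µM, looking for activity after 18 hours at 37 °C but none after 3 hours at 4 °C. Order an escape-deficient antibody with the same segment too, and make your claim only if it gives background killing.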